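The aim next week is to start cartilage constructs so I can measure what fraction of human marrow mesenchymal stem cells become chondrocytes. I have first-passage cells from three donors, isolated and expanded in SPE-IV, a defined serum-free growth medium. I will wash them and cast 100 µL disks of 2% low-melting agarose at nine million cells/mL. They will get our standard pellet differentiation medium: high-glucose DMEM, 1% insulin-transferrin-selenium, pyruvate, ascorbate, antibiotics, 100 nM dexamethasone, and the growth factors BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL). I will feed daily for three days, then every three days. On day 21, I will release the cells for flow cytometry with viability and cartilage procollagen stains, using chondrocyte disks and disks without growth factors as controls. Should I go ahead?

The cytometer will report procollagen staining among cells that are recovered alive on day 21. That percentage describes the starting population only if a reasonable share survives three weeks in agarose and is then released.

Release and staining could lose matrix-rich cells or miss intracellular procollagen, but the chondrocyte disks test both steps. Starvation by diffusion is also unlikely. Each disk holds 900,000 cells, and for a thickness of 2 to 3 mm, glucose reaches the centre in about an hour, while moderately low oxygen favours cartilage formation.

Survival is less secure. At nine million cells per mL, each cell has about 110,000 cubic micrometres of gel, putting neighbours roughly 48 µm apart, or about three cell diameters. Most will touch no other cell, and agarose offers no integrin attachment sites. Marrow stem cells depend on adhesion for survival signals, which a pellet supplies through immediate contact and shared matrix. The listed medium has insulin but no serum, albumin or lipids, and washing removes the support of SPE-IV. Success in pellets therefore does not establish that this medium can sustain isolated cells until they build their own matrix.

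The controls would not protect against this. Chondrocytes tolerate suspension well, and the disks without growth factors could die alongside the treated ones. The viability stain would reveal the loss only after three weeks, and would miss cells that had already disintegrated. The result could be too few events, or a high percentage among unrepresentative survivors.

Extensive early cell death is a substantial risk, though not a certainty, and it justifies postponing the full run. Use next week for a few disks from each donor, comparing the planned medium with the same medium supplemented with albumin and lipids or a little serum. Count live and dead cells in intact disks on days 1, 3 and 7, then commit the remaining first-passage cells to the simplest medium that keeps live numbers steady.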